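Plant biologists reasonably expect a glowing root cell to be expressing their reporter. But some mCherry intended for the endoplasmic reticulum stays loose and spreads into surrounding cells, creating a faint halo that resembles weak promoter activity.

People who map genes by their RNA meet a related problem. In fetal muscle, a neat spot of H19 transcript often sits far from the gene, possibly having travelled there. Both readings mistake a product's destination for its origin. Please bear this in mind when bringing us proposals like this one.

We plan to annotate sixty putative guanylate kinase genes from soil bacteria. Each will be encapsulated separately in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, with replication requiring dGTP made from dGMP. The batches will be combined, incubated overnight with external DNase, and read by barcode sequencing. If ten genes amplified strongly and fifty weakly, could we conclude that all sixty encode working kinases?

The fifty could be your halo, with the ten as the expressing cells and nucleotide as the wandering product. In this membrane, even separately encapsulated inactive genes amplify among producers, probably because charged nucleotides leak between liposomes. The ten would be good candidates, but you might assign the others a function they lack. A microscopist can look for the reticulum pattern or stain the gene, whereas copied DNA bears no trace of who supplied its nucleotides.

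We therefore ask you to measure cross-feeding first. Prepare known active and inactive liposomes separately, both in your present lipids and with 30 mol% cholesterol, our recommended starting point. Incubate replicates alone and mixed 1:1 after the last thaw, keeping DNase outside. Use specific qPCR to find how much mixing boosts the inactive template, and choose the membrane with the best discrimination and sufficient yield. Because cholesterol only reduces cross-feeding, retest weak candidates alone before calling them kinases.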